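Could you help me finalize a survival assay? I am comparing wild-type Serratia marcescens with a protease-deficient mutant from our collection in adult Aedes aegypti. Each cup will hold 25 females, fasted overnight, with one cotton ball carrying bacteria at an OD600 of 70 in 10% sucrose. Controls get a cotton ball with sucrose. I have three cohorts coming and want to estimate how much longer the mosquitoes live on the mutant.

The natural first choice is the single feeder you describe, since it obliges every female to drink bacteria. It also deprives exposed females of clean water, while controls get theirs from the sucrose. The penalty can be uneven, perhaps a few days with a wild type and approaching two weeks with an attenuated strain. Your mutant could therefore look much more harmful than it would with water available.

The most important change is to add a second cotton ball soaked in sterile water, in control cups too. Set it far enough from the sugar that nothing seeps across, leave it available until the end, and replace it daily. Refresh the sugar on the same days for everyone, and never put clean sugar in an exposed cup.

From each cohort, also set up your original single-feeder cups for the wild type, mutant and control. Drop these first if you run short of females.

Because water might reduce bacterial intake, prepare spare cups under both arrangements. Between 24 and 48 hours, plate roughly six guts per group on selective agar. Look for at least four positives in each exposed group and none in controls, then count again later to see whether the bacteria are cleared.

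For each treatment, subtract median survival without water from median survival with it. Fit a survival model with strain, water and their interaction, accounting for cup and cohort, and give the mutant's advantage separately for each arrangement.

Killing that persists beside a water feeder is unlikely to be simple thirst. Longer life with unchanged gut counts points toward water stress, whereas lower counts leave reduced exposure or clearance as explanations.

The rough sizes above rest on little evidence and may shift with humidity and feeding schedule, so rely on your own paired conditions.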